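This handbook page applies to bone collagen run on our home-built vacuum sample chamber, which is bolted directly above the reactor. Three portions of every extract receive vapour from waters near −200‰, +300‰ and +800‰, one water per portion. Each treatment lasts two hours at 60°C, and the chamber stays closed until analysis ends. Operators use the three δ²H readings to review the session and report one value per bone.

1. Expect a slope near 0.06 when plotting collagen δ²H against water δ²H. Under these online conditions only about 5–10% of the hydrogen exchanges, so the outer portions typically lie about 60‰ apart.
2. Do not set targets from the published 17–25%, even after halving it. Those figures mostly describe offline treatment, where moisture picked up from air may inflate the estimate. That explanation remains unproven.
3. Fit each bone separately and calculate f = slope/α, because the fraction varies among samples. Record the fractionation factor α, although choosing 1.08 over 1 moves f by only about half a percentage point.
4. Calculate δex = α(δwater + 1000) − 1000, then report (δtotal − fδex)/(1 − f), averaged over the portions. Borrowing 20% can shift corrected values by tens of per mil or more.
5. Judge the session by its standards, since 5–6% is no sign of failure. Check vapour delivery if f approaches zero, and moisture or contamination if it is well above 11%.
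6. Log the fractions to establish this chamber's own range, because experience elsewhere is mixed.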